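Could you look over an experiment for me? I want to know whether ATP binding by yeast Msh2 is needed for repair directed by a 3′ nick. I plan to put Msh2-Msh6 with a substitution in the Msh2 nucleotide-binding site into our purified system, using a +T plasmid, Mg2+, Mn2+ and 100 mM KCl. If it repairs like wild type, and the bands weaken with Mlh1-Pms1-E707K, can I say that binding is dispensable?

Compare your mutant with wild type at both 100 and 140 mM total KCl before saying that. Msh2-Msh6-S1036P repairs normally at 100 mM and passes your E707K control, yet at 140 mM it is defective in repair and endonuclease activation while wild type keeps working. It is the only known case, so your mutant could go either way.

Add up the KCl from buffer, protein stocks and dilutions, and equalize it between the paired tubes. Run repair side by side at each concentration, with a background reaction lacking Mlh1-Pms1. Then assay nicking on a denaturing gel with a Southern blot, again at each concentration, since switching assays at 100 mM would still miss a defect like that of S1036P. Should wild type weaken at 140 mM, try an intermediate value.

If your mutant alone declines, report a salt-sensitive defect and drop the word "dispensable." If it equals wild type everywhere, and you have confirmed that it cannot bind ATP at Msh2, conclude that binding is unnecessary in this system at those two KCl concentrations.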